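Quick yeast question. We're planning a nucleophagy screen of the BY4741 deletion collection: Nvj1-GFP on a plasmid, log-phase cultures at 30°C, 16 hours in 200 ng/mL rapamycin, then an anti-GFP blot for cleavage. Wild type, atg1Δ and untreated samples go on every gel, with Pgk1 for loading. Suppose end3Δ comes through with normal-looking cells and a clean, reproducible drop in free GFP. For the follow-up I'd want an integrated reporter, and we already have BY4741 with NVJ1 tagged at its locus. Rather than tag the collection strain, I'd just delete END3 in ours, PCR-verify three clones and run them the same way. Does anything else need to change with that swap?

Moving the reporter from a plasmid to its own locus changes its abundance and removes untagged Nvj1, so absolute band intensities may shift. That is harmless when the wild-type and atg1Δ controls carry the same integrated tag and grow in the same medium as the mutants. Loss of plasmid copy variation is an advantage, and PCR on three clones covers mistargeting and most accidents of transformation.

The two deletions also differ in history. The collection strain has been through many rounds of growth, with opportunities to acquire suppressors or extra chromosomes, whereas the new clones will have had few. End3 is important for endocytosis and cortical actin organization, and its loss can cause slow growth, abnormal morphology and temperature sensitivity. Normal-looking collection cells therefore give limited assurance that a fresh null will tolerate 30°C and 16 hours of rapamycin. They may simply be mildly affected, but they may have adapted.

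The blot could feel that difference. Free GFP accumulates only while cells remain able to deliver the reporter to the vacuole and digest it. Clones that enter treatment in poor condition or die overnight could yield less free GFP and appear to confirm the hit. Equal Pgk1 would not exclude this, because dead cells can retain protein, and untreated lanes would not reveal death during treatment. Agreement among three clones would not help either, since all would share any sickness caused by the deletion itself.

The fresh deletion remains the better test, and it should go ahead against controls in the tagged background, with one addition. On the first run, assess the health of the cultures being blotted by following growth before dosing and scoring a viability stain at harvest. If the clones grow reasonably and survive like their parent, keep the protocol and interpret the cleavage as planned. If they are markedly sick or dying, move all strains to 25°C and a shorter treatment that preserves viability before counting reduced cleavage as confirmation.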